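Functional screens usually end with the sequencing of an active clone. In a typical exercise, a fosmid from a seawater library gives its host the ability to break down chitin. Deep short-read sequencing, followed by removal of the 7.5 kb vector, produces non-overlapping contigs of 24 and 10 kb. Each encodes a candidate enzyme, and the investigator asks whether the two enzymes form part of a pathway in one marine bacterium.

Two structures can explain this result. One is a single insert interrupted by a repeat or gap. The other contains two independent inserts separated by two full backbones, which assembly collapses and vector removal hides. Length cannot distinguish them, since lambda accepts about 38 to 52 kb and these circles would measure 41.5 and 49 kb. How often double constructs occur is not established, so examine the clone itself.

Begin with a restreaked colony to exclude a mixture. In untrimmed reads, four contig ends adjoining vector suggest two inserts, whereas two suggest one. Treat this as a preliminary clue. The decisive step is a long-read assembly with vector retained, supported by reads that traverse every backbone and reach unique sequence on either side. Confirm it using a digest that distinguishes the alternatives, checking that the fragments sum to the assembled length.

A join free of vector supports the usual single-insert reading. Where vector intervenes, annotate and classify each insert separately, allow for truncated genes at its edges, and subclone the candidates to find which confers activity. Report unresolved contigs as having unknown linkage.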